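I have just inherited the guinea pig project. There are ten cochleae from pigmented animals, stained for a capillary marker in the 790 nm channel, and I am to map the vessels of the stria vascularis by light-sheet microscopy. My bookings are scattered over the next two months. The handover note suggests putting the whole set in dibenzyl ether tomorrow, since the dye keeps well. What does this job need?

My images will record antibody plus whatever the tissue emits. Beyond a week or two in dibenzyl ether, mouse stria starts glowing at 647 and particularly 790 nm, sometimes outshining the label. A durable dye won't stop that from burying my capillaries. Guinea pig is unverified, so I'll follow no-primary controls over time.

I'll clear only each booking's cochleae and image them within seven days. Failing that, I'll use ethyl cinnamate for waits of several weeks, checking that pigment doesn't hide the vessels. Nothing gets rocked, because the organ of Corti can tear.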